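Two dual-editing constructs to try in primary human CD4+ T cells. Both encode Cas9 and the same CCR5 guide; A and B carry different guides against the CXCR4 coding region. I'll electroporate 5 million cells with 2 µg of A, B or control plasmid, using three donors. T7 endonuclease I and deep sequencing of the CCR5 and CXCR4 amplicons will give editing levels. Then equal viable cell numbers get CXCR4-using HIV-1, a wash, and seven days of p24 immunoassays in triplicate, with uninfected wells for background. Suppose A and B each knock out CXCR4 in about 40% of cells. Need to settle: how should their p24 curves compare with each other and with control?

Your immunoassay responds to capsid protein in the medium, whether newly made or left from the inoculum. Residual input could mask an early difference, and uninfected wells will not correct for it. However, it should be similar across the washed cultures and cannot keep rising, so it should matter little once infection spreads. If editing gave no protection, all three curves would climb together.

Fewer healthy producer cells could also lower p24. To mimic protection, the edited cultures would need a substantial, continuing growth deficit. Control electroporation and equal viable cell numbers remove much of that concern, and counts from your uninfected wells would reveal the rest.

The guides could also differ in how many indels leave a functional receptor. But if 40% of cells truly lack CXCR4 in both cultures, that difference is already accounted for. The shared CCR5 edit should contribute essentially nothing against a virus using only CXCR4, leaving about 60% as many susceptible cells in each culture as in control.

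Expect A and B to give similar curves, both below control, with no reason to rank one above the other. All three should start close together and separate from roughly day 3. Both edited cultures should still produce rising p24, because most of their cells remain susceptible. About 60% of control is a rough guide for the first round of new production, but the later ratio is not fixed. Repeated rounds can widen the gap, while exhaustion of the control's target cells could narrow it by day 7.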